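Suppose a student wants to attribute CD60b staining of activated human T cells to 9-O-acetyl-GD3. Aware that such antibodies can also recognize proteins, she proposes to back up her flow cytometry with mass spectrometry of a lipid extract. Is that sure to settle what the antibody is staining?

**Why is the extra work justified?** These antibodies detect many proteins on pre-B leukemia blots, and related antibodies bind T cell glycoproteins. She cannot assume her clone stains only lipid.

**Will mass spectrometry settle it?** No. It is a sensible first attempt at confirming the ganglioside, provided she avoids alkali, which removes O-acetyl groups. Finding the lipid establishes its presence but leaves its share of the staining unknown.

**What should she write?** She should call the flow signal antibody reactivity, and declare the ganglioside present only once the extract confirms it.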